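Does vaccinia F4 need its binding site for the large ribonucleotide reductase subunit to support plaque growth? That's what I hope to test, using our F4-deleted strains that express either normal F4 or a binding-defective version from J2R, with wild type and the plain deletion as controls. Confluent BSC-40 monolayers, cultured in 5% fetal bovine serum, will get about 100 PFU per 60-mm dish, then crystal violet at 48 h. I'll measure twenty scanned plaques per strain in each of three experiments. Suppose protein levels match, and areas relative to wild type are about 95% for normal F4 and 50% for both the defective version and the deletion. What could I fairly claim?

Inserting at J2R disrupts the viral thymidine kinase, so both of your add-back strains lack another enzyme involved in nucleotide supply. If that loss shrank plaques appreciably, it could be mistaken for a failure of F4 function.

Your controls show that it doesn't here. The strain expressing normal F4 has the same disruption and reaches about 95% of wild-type area, leaving very little cost to assign to the insertion site. That is reasonable, since thymidine kinase is largely dispensable in continuous lines such as BSC-40. More importantly, your decisive comparison is between normal and binding-defective F4 expressed from the same locus. Both lack the kinase, so its absence cannot account for the gap between 95% and 50%. Matched protein levels also exclude poor expression as the explanation.

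You could fairly claim that F4 needs its large-subunit binding site to make its contribution to plaque growth in BSC-40 cells. Normal F4 restores growth almost completely, which ties the deletion's defect to the missing protein. The binding-defective version gives no detectable rescue, performing no better than having no F4 at all. This supports the interpretation that F4 promotes growth by joining a large subunit to form active ribonucleotide reductase.

Plaques still form without F4, so describe the site as required for full-sized plaques. Half the area corresponds to roughly 70% of the diameter. Report the mean from each of your three experiments as the replicates, and state that disrupting the binding site reduces plaque area by about half at 48 h, matching the effect of deleting the gene.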